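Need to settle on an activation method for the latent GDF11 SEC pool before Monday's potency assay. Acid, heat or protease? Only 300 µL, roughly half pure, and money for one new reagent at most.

Use acid, which is cheap and easy to reproduce. Add HCl to about pH 2.5, leave for 30 to 60 minutes at room temperature, then neutralize with NaOH/HEPES just before dosing. Work out the volumes on SEC buffer first, and use low-binding tubes with 0.1% BSA, because free GDF11 is sticky.

Try 20 µL before Monday if you can, alongside untreated pool, acid-treated buffer and, if available, a matched acid-treated empty-vector pool. Acid may also activate contaminants such as latent TGFβ, which the first two controls would miss.

Spend the money on mature GDF11 if you lack a standard, since putting it through the same treatment also checks recovery. Otherwise buy GASP1, which selectively blocks GDF11 and GDF8. Assay non-saturating dilutions with and without 100 nM, check that it silences the standard, and convert to concentrations before subtracting to get the GDF11 activity. Without GASP1 or the empty-vector pool, treat your value as a possible overestimate.

Heat risks losing GDF11 as the contaminants precipitate. BMP1/tolloid protease is better if you need physiological activation or acid gives high background, but takes optimizing. If acid gives little activity, check a reducing blot for unprocessed precursor, which would need furin first.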